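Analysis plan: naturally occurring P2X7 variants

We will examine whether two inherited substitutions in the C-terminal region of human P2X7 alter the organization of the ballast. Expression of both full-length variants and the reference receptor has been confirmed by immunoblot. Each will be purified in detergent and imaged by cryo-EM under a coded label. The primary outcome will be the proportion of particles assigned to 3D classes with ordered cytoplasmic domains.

The customary starting point would be rodent extraction conditions, with 8 mM cholesteryl hemisuccinate (CHS). For human P2X7, that sterol supply can leave cytoplasmic density faint or missing while the remaining domains reconstruct normally, mimicking a disruptive substitution. All three proteins will instead be solubilized in 40 mM dodecyl maltoside plus 17 mM CHS. Because this concentration has only qualitative support, we will classify the reference sample first. If many reference particles lack cytoplasmic density despite intact protein on a gel, we will reassess CHS before attributing disorder to either variant.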